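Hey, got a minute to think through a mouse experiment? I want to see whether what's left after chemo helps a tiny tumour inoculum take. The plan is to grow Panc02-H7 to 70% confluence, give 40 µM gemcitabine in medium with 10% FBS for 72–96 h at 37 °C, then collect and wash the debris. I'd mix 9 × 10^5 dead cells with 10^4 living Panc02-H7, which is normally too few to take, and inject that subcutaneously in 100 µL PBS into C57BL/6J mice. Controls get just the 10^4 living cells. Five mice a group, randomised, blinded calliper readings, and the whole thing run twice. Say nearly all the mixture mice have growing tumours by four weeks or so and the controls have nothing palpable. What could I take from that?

My first thought is about what else goes into the syringe. The mixture has ninety dead cells for every living one, so could gemcitabine survivors be making the tumours themselves? Since 10^4 healthy cells normally fail, survivors acting alone would need to number well above that, meaning that more than about 1% of the debris would have to retain lasting proliferative capacity. Forty micromolar is far above the usual growth-inhibitory range, and three to four days spans several cycles of a fast-growing line. Some cells may remain intact or exclude dye, but I doubt that so many could still divide indefinitely, especially if I collect the detached material and verify that it is dead. A much smaller number would need help from the debris to take, which is the effect being tested.

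I also wonder about drug carryover, but washing removes most of it, and any remainder should hinder the living cells. It would not readily explain extra tumours.

Then there is specificity. Lethally damaged cells can support a small inoculum through growth factors, inflammation and physical retention at the injection site. Those are all real ways of helping it take, but this comparison cannot separate them or show that gemcitabine-killed cells are special.

I would take the result as good evidence that gemcitabine-generated debris promotes tumour establishment from an otherwise insufficient Panc02-H7 inoculum. Surviving cells are an unlikely explanation. To confirm that the tumours come from the added living cells, I would include a debris-only group, which I expect to stay tumour-free, and replate some debris without drug. I would also follow the controls beyond four weeks to distinguish failure from delay. The finding would apply to this subcutaneous co-injection model, without yet establishing a mechanism or showing that chemotherapy promotes relapse in a treated animal.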